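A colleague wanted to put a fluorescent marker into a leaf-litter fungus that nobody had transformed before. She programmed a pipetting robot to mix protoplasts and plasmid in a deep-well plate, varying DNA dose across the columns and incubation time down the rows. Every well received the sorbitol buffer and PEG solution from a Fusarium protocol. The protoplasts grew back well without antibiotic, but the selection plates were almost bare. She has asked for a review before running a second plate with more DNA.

The plate looks like a broad search, but every well shared one untested choice. The sugar in the STC (sugar, Tris and calcium buffer) and PEG solution can decide whether transformation works at all. Healthy regrowth does not vindicate sorbitol, because a sugar can support regeneration and still yield almost no transformants.

She should give the next plate a different layout. Prepare mannitol, sorbitol and sucrose buffers, each with 200 g/L sugar, 50 mM Tris-HCl at pH 8.0 and 50 mM calcium chloride. Make 20%, 40% and 60% PEG4000 in each, and run all nine combinations in triplicate. The factors must be crossed because the wrong PEG level can hide the right sugar. Hold the protoplast batch, DNA dose and plating medium constant, and choose by transformant count.

Mannitol is near saturation at this strength, so she should warm it to dissolve and inspect the reservoirs and tips for crystals. It deserves that trouble, since in Ilyonectria it can work where the other two nearly fail. That evidence is narrow, so for her fungus it remains one candidate to screen.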